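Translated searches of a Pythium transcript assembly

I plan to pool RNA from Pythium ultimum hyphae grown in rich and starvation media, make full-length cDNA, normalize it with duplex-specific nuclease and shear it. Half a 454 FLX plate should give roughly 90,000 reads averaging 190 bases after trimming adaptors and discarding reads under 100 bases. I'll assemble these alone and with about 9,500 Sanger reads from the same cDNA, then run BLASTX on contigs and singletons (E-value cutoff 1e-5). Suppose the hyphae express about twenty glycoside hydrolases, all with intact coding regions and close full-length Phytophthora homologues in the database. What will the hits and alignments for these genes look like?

I'll start with how much sequence each gene gets. Ninety thousand reads of 190 bases give about 17 million bases. If the hyphae express roughly 10,000 genes averaging 1,500 bases, that is only about onefold coverage, or nine reads per transcript. Normalization pushes my hydrolases towards that average. Random sampling would leave about a third of a typical transcript uncovered and split the rest into three or four pieces. The Sanger reads add about one read per gene, which will bridge some gaps but rarely complete a coding region.

Then I have to consider homopolymer miscalls. At a rough rate of one insertion or deletion per 300 to 1,000 bases, a 190-base read has about a 15 to 45% chance of containing one. Deep coverage would correct many of these, but most of my positions rest on one or two reads. Across a thousand recovered coding bases, I would expect roughly one to three errors. Nearly every one shifts the reading frame, so this is common enough to affect many of the twenty genes.

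Detection itself should hold up, because 50 or 60 residues closely matching a Phytophthora protein will usually pass 1e-5. A frameshift in the middle of a short read could leave two halves too weak to register, but other pieces of the gene should still hit.

I therefore expect to detect most of the twenty, but as several dozen partial contigs and singletons, often with several matching different parts of the same protein. A good share of alignments will stop abruptly or split into adjacent segments in different frames on the same strand, with apparent premature stops if translated straight through. Sanger-supported regions will be longer and cleaner. I would group hits by homologue, use frameshift-aware alignment and resequence any important breaks before counting paralogues or calling anything a pseudogene.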